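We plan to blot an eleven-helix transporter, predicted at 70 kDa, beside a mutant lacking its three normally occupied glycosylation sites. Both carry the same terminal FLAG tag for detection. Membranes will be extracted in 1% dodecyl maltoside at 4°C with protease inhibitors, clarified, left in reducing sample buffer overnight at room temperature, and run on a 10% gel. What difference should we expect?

You might worry that the mutations will spoil antibody binding, but you are detecting an unchanged tag.

A subtler question is whether preparing a fragile molecule creates a form that passes for the expected one. Chemists see this when hot removal of methyl groups also ejects a sulfur, giving a product with a deceptively similar spectrum. For multipass proteins, direct SDS extraction and heating, even at 65°C, can yield an aggregate about 25% above the monomer that mimics a glycoform.

Your samples meet neither condition. Cold, mild extraction followed by unheated denaturation is already the reference preparation for spotting that artifact. Expect the mutant to run faster than the wild type. Both may fall below 70 kDa, because membrane helices bind SDS atypically. Run the gel as planned, and read the shift between them as the contribution of the glycans.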